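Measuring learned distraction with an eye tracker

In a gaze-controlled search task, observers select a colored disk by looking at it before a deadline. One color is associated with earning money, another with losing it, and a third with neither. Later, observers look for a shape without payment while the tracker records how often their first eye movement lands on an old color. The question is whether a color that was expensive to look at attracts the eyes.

A look is expensive only if it pays less than failing to look. Heavier fines for failures therefore reward looking. Let failed trials score zero for every color, and let successful loss selections subtract 10¢ four times in five, otherwise adding 10¢. Gain takes the opposite odds.

Observers largely keep responding with keypresses, but confirm this for gaze by piloting. Balance experience by always displaying the color successfully selected least often. Afterward, ask what governed earnings, since knowingly withheld looks predict loss capture, chiefly among observers who name color.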